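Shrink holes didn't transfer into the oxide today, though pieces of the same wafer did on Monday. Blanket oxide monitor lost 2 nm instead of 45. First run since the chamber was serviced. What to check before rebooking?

The blanket monitor points to the etcher, so leave your shrink process alone and hold back the remaining pieces. Send the tool owner both results, ask what was disturbed during service, and compare today's log with Monday's.

My first suspect is missing substrate bias, because oxide barely etches without ion energy even when the plasma looks normal. Check DC bias and forward and reflected platen power. Low bias or high reflection calls for staff to inspect the RF connection, matching network and electrode assembly. Confirm that the source stayed lit too.

If the RF looks normal, check gas delivery and the recipe. A fluorocarbon valve left closed, an unpurged line or a reset parameter could each do this. Compare actual flows, pressure and throttle position with Monday's, and confirm that the step ran its full time.

If those match, ask for a leak check, chamber clean and 15 to 30 minutes of seasoning with your recipe. Lack of seasoning alone would rarely cost 95% of the rate. Also remeasure the monitor, since deposited fluorocarbon can read as oxide.

Rebook once a fresh monitor loses within about 10% of the usual 45 nm. Today's pieces may be reusable if SEM shows open holes and an intact mask, but skip or shorten any repeat descum to avoid widening them.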